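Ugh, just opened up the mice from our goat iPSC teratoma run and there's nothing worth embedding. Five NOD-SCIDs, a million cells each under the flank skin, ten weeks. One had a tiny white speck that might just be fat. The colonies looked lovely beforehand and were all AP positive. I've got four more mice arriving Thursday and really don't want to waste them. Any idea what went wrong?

My best bet is that the cells died after injection, especially if they went in as single cells without matrix. If your line needs dox, missing or withdrawn dox is an even stronger suspect, since even established grafts can regress without it. Incomplete reprogramming comes next, since AP proves little, then residual NK activity in NOD-SCIDs.

Before injecting, check endogenous OCT4 and NANOG by qPCR and pick your best clone. Expand it while the mice acclimatize for a week.

Pretreat with 10 µM Y-27632 for an hour, then promptly inject five million cells as small clumps in 100 µL of cold 50% Matrigel, using both flanks if approved. For dox-dependent lines, start dox chow two days beforehand, continue until grafts approach 10 mm, then harvest after about a week without. Timing in goat lines is uncertain, so measure daily and collect sooner if they shrink to 5 mm.

Embed that speck anyway, as tiny grafts can be informative. If this round fails, try kidney capsule grafts in NSGs.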